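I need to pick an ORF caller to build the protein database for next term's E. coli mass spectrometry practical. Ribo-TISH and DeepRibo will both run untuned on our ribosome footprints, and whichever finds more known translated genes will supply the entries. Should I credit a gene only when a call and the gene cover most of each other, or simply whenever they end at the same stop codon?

I'll require mutual coverage, because the database needs more than protein tails. Untuned Ribo-TISH, reduced to its best call per start, often gives short internal fragments in E. coli. Any in-frame fragment shares its gene's stop, so stop matching could favor a database missing most of each protein.

A gene and one same-strand call must each cover at least 70% of the other. I'll also score at 1% and inspect genes passing only there for truncation. The caller with the higher sensitivity at 70% supplies the entries.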